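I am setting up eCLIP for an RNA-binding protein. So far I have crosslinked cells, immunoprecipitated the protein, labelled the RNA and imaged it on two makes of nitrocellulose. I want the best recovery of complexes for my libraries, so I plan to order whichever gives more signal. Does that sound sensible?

Brightness can mislead, because nitrocellulose also retains non-crosslinked RNA, often around a tenth of the signal and sometimes a fifth or more. This varies by product, and one with less contaminating RNA may retain more of yours.

Evidence is limited, so run equal crosslinked and non-crosslinked samples on both makes. Measure the excision region at one unsaturated exposure, subtract local background, and divide crosslinked by non-crosslinked. Investigate ratios below about five. Before rejecting either make, check whether input-normalized enrichments agree between membranes as well as between replicates. They generally do.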